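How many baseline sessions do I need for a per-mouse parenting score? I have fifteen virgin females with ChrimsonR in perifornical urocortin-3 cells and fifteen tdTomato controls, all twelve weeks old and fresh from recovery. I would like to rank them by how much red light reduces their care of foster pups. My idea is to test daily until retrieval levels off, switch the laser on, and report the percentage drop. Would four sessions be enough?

Run none beforehand. Pup tests train virgin females, and a single introduction without stimulation can leave them parental even when you later activate these cells. Your stable baseline could give you a ranking of near-zero drops. Skip pup familiarisation and retriever screening too, and avoid counterbalancing, which would give half your mice that introduction.

Get them used to the room and patch cord with no pups present. Then test on three successive days with the laser ON, OFF and ON, giving tdTomato mice the same sequence and light.

Each time, set two pups aged one to four days across the home cage from the nest. Count five minutes from first snout contact and take them straight out. A bite ends the test immediately. Note the number retrieved, retrieval latency, time in the nest with pups and length of investigation bouts. Mice that never retrieve stay in the analysis with censored latencies.

Look for a group-by-session interaction, with controls getting better and ChrimsonR mice slipping on day three. Day one and the overall group effect may show little.

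For your ranking, take d = OFF − second ON, separately for fraction retrieved and fraction of time in the nest with pups. Convert each to z = (d − mean control d) / s, using the pooled within-group standard deviation of d as s. This allows for practice. Average the two, and higher values mean stronger suppression.

That score has not been validated and rests on one noisy contrast. Confirm that controls improve, that stimulated mice show a wider spread, and that latency changes agree. Rule out movement, expression and fibre position as explanations. Compare the groups on the OFF day, because leftover suppression would shrink scores.

You cannot separate immediate from accumulated stimulation effects this way. Evidence for the order effect is also scant, and stronger for latency than care duration, so compare both orders if you get spare naive animals.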